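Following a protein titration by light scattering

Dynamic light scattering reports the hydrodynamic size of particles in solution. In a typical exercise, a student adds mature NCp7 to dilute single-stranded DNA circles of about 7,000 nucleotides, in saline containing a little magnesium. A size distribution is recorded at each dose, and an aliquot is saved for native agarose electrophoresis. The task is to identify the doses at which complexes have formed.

Look for a fall in size. NCp7 draws each circle together, so expect shrinkage of roughly a third, with the saved aliquot running ahead of free DNA. Waiting for particles to grow would detect only their later fusion into aggregates.

Estimate micromolar nucleotides as three times the DNA concentration in ng/µL, and sample closely around one protein per 8–10 nucleotides. If large particles dominate, repeat with both partners more dilute at the same ratio. Also check for excess protein, low salt, missing magnesium and linear DNA, all of which encourage aggregation.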